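Tagging the enzyme Parkin is meant to reveal when it gathers on damaged mitochondria. Yet a self-pairing tag such as GST makes an inactive mutant gather too, probably by bringing partners along, so catalysis looks unnecessary. Any attachment that alters its carrier's interactions can mislead us about what is required.

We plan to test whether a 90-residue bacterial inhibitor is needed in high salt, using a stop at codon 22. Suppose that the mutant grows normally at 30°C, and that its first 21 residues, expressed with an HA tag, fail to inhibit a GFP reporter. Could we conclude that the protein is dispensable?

| | Parkin | Inhibitor |
|---|---|---|
| Molecule of interest | Inactive mutant | Bare 21-residue peptide |
| Molecule tested | GST fusion | HA fusion |
| Possible distortion | Recruitment gained | Inhibition lost |
| Tempting inference | Catalysis isn't needed | Protein isn't needed |

We could not, because the cells may be growing on the peptide's activity. Roughly twenty residues can apparently inhibit fully yet fail once tagged, although how often is unknown.

A small tag is the remedy for Parkin, but here even that can be too much. Compare the untagged nonsense allele with wild type, an empty control and an allele stripped of all in-frame starts, using the reporter. Then grow that last strain in high salt. Call the protein dispensable under those conditions only if this true null also grows normally.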